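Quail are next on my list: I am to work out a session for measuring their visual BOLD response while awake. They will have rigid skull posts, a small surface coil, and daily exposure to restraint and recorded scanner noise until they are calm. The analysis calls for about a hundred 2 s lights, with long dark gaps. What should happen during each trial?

Restraint stress comes to mind first, but the birds won't be scanned until they are calm.

That leaves a contented subject with nothing to wait for. Such animals tend to grow drowsy, which probably shrinks any averaged sensory response. Pigeons doze under these conditions. If quail do too, I could mistake sleepiness for a species with weak responses. It's only a suspicion, so I'll film their eyes in a pilot.

I'll also try the approach that seems in practice to keep pigeons attentive: no water overnight, then about 0.2 ml offered for 1 s during every light, with no task and free water afterward. For quail, I'll need ethical approval and veterinary advice on both the restriction and the volume. If it works, eye closures should become rarer.

Drinking scarcely moves a firmly fixed pigeon's head, so I'll leave the lower jaw free and verify that here. I won't forbid rewards just because they activate other regions. I'll put a sensor under the jaw to track drinking, analyze the primary visual entopallium, and report its response as one to light with water.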